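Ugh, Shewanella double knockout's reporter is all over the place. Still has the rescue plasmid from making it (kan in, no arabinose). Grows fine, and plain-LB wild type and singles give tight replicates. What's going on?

My bet is the rescue plasmid. The arabinose promoter can leak without inducer, and differences in copy number and leak can leave each culture partly complemented to a different degree. Kanamycin is the next suspect, since only the double gets it, followed by suppressors arising in some cultures.

The real fix is to cure the plasmid, so start that now. A double that needed it for construction may grow fine without it. Freeze a stock, passage two or three times without kan or arabinose, plate, and patch about 100 colonies for sensitivity. Confirm by PCR that the rescue gene is gone, then assay three cured clones in plain LB. Sequence them, the parent and the uncured stock, since all three would share any mutation acquired during construction. Test any extra mutation by restoring that gene in the double and disrupting it alone in the parent.

To separate the causes meanwhile, run three or four colonies of the double, each split into replicates with kan, without kan, and with kan plus 0.2% arabinose. Include wild type carrying empty vector in kan. If arabinose tightens things up, suspect leak. If the vector control scatters too, suspect the drug or plasmid burden. Colonies that each hold their own distinct level suggest suppressors or an altered reporter. Match OD, volume and shaking, since Shewanella becomes oxygen limited easily.

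If the plasmid won't leave the double but readily leaves a single mutant, the double probably needs that leak to survive. In that case, use a tighter, single-copy construct and measure at fixed times after washing out the inducer.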